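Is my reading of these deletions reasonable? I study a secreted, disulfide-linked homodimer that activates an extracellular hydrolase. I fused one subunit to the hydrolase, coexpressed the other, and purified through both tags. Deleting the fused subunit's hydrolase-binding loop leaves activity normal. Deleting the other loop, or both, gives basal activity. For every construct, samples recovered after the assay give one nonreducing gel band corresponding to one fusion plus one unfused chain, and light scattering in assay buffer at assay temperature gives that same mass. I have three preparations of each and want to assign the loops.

Yes, your reading is reasonable, and you can compare the rates directly.

Normal activity can mislead in this design when a deletion weakens the assembly enough for the unfused subunit to leave. That chain then forms wild-type homodimers, which may activate the enzyme and cover for the missing loop. Your chains are covalently joined, however, and every construct still has the intended pairing when the reaction ends. Reassortment would have produced additional disulfide-linked species, and the solution masses agree with the gels. There is no released population to explain away your result.

Proceed with the ordinary analysis.

1. Take initial rates from the linear part of each trace, using the same substrate concentration and conditions throughout. Subtract the substrate-only blank.
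2. Divide each rate by the molar concentration of complex. Each complex contains one hydrolase, so this puts all four constructs on the same scale.
3. For each single deletion, calculate the retained loop-dependent activity as (single deletion − double deletion)/(wild type − double deletion). A value near one means that the remaining loop supports essentially all of the stimulation, while a value near zero means that it supports very little.
4. Repeat the calculation for each independent set of preparations. Show the three values with their mean and spread, and treat repeated wells from one preparation as technical replicates. The uncertainty tells you how small a contribution you could have missed.
5. Present the nonreducing gels and measured masses beside the rates, so that readers can see which species was assayed.

If the replicates bear out the pattern you describe, state that the unfused subunit's loop is required for activation and is the only copy needed. The fused subunit's loop is dispensable for this activity in your construct under these conditions. You do not need further purification or a redesigned complex to make that claim.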